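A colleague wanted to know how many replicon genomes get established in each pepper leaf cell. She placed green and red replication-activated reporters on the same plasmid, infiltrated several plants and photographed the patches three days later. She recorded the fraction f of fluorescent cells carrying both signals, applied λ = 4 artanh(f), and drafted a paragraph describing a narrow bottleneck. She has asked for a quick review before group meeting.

Recount the photographs as green-only (G), red-only (R) and dual-colour (B) cells before claiming a narrow bottleneck. The formula used presumes that each colour provides half the founders, whereas linkage guarantees only equal arrival. Uneven establishment suppresses dual-colour cells, and the real mean could be around twice the drafted one.

Compute ln(1 + B/R) for green and ln(1 + B/G) for red, plant by plant. Add them for the founder mean, and divide the green term by that total for its share. Until then, label the current figure a lower bound.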